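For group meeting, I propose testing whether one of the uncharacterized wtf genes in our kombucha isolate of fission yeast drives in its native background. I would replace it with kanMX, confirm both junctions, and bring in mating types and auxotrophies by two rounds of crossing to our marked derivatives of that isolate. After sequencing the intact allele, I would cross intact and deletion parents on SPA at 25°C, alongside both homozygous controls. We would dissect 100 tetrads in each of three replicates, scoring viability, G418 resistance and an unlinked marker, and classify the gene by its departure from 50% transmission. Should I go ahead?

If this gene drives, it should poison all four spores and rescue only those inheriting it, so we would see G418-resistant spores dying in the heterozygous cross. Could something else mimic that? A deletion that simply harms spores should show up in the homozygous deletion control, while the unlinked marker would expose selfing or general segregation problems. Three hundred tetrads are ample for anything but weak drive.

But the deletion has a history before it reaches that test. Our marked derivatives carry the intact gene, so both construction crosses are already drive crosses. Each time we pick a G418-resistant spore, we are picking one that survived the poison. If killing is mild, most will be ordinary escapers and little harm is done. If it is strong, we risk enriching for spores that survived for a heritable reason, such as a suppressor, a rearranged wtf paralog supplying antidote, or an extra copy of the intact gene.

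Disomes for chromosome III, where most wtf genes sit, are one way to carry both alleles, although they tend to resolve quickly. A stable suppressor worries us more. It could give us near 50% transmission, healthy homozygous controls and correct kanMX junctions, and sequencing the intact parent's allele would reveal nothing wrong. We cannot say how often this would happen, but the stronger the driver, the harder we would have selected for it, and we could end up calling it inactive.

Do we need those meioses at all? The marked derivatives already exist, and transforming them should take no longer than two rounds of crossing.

That would prevent fresh selection, but do we know what those stocks already carry? They may have been through crosses of their own. Similar genes can exchange sequence during meiosis, so a paralog could have copied enough of our gene to make a matching antidote. We have no evidence that this happened, but junction and marker checks would never show it, and independent transformants would all inherit it. A suppressor in one parent could weaken drive, and one in both could hide it.

We should therefore make the deletion directly in the marked strains and, before dissecting, sequence the target's closest paralogs in both actual parents. Those that appear to encode only an antidote come first, since they could protect spores without killing any. We will amplify each whole gene from unique flanking DNA and compare it with the original isolate and our target, looking for copied tracts. If a parent has a suspect allele, we will replace it with a verified stock. The crosses can then run as proposed.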